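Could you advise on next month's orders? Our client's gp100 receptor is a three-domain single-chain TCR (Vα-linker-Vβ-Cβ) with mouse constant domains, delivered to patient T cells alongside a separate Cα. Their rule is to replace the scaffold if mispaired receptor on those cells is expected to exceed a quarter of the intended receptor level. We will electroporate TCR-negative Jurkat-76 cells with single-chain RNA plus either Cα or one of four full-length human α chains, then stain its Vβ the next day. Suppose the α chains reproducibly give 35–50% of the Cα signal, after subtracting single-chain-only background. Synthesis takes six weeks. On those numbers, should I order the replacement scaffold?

It helps to ask what each number is a fraction of. The client's rule compares mispaired and intended receptors on the same patient cell. Your experiment compares separate cells, each offering the single chain just one possible partner. A signal of 35–50% would show that human α chains can bring it to the surface when nothing else competes.

That signal is probably real. Jurkat-76 has no receptor of its own to confuse the stain, and you have subtracted what the single chain achieves alone. Differences in RNA delivery or antibody access could shift the percentages, but reproducible results with four α chains would be hard to dismiss that way. The scaffold can evidently mispair on those numbers.

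Now picture the patient's T cell. Its own α chain already has a human β partner, which takes up much of the supply. Meanwhile, the single chain has mouse Cα available, and mouse constant domains tend to pair preferentially with each other and compete well for the limited CD3 needed to reach the surface. The mispaired receptor thus faces competition for both of its chains, and your assay removes both contests. A pairing that works reasonably well alone can become rare when better partners are present.

Could it still exceed a quarter? Yes, particularly if Cα is poorly expressed or a cell's α chain pairs unusually well. But your figures need fall only by about half to meet the rule, and the missing competition should push them downward. Repeating the Vβ stain in patient cells would not measure the split, because both receptors carry that Vβ. The six-week wait makes a wrong forecast inconvenient, but does not make these percentages more predictive.

Do not order the replacement on those numbers. They would demonstrate an ability to mispair without showing that the client's limit is exceeded. With Cα and the native β chain both present, I expect mispairing in patient cells to fall below a quarter. I am moderately confident of that forecast, so report it as an expectation.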